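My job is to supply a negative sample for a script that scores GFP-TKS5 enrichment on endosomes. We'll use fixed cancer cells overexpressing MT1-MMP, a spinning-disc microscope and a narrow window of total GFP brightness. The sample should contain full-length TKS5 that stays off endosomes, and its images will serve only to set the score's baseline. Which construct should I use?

A dim construct could give a misleading baseline, but the brightness window takes care of that.

The customary choice, R42A/R93A, is named for one defect, and residues often serve several functions. Blaming everything on the advertised one exaggerates it. Here R42A removes detectable lipid binding yet leaves most recruitment, while R93A mostly spares lipid binding but removes MT1-MMP association and recruitment. Anyone asking how much lipids matter would need the single mutants and partner-binding tests.

I'm not asking that, though. Both defects will be present, but the script needs only a protein that is absent from endosomes, whatever the reason.

I'll use R42A/R93A, image it beside wild type with identical settings, and take the baseline from its scores within the segmented endosomes.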